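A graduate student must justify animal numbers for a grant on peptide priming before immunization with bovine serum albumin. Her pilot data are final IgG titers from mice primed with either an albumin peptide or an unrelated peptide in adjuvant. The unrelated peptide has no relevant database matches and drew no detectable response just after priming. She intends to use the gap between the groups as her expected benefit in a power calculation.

**1. Why might that gap be the wrong effect size?**

Write T, C and A for mean log10 titers with test peptide, control peptide and adjuvant alone. Her gap is T − C = (T − A) + (A − C), and only the first term is benefit. A control that passes both her checks can still reduce titers about threefold, so the benefit could be zero. The evidence is too sparse to say how common this is, or to justify simply subtracting half a log.

**2. What should she budget for?**

Above all, she needs an adjuvant-only group run alongside both peptide groups through identical protein immunizations. She should choose the smallest worthwhile T − A, call it d, and take the standard deviation s from her log titers. About 16s²/d² mice per group gives 80% power, with more needed for multiple comparisons.

**3. Which outcome would support her proposal?**

Tukey intervals following ANOVA must place T above both A and C. Finding T near A with C lower indicates control suppression, while wide intervals settle nothing.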